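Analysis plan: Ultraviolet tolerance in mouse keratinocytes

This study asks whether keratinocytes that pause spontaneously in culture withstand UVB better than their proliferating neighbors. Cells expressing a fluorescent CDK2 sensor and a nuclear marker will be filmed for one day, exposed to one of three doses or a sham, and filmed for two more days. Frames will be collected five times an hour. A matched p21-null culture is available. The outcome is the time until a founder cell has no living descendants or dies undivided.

Founders will be grouped by their complete sensor histories: quiescent at exposure, cycling but subsequently entering quiescence, or continuously active. Entry means producing CDK2-low daughters or losing activity without mitosis, excluding drops immediately before death. Cutoffs will be calibrated on sham traces, and rules for discordant sisters fixed in advance.

We will report each group's share and Kaplan–Meier curve at every dose. The comparison by starting state will be secondary, because it blends two fates:

S(initially cycling) = f × S(entering quiescence) + (1 − f) × S(continuously active).

Here S is survival and f is the fraction entering quiescence. If three quarters enter and gain full protection, only a quarter of the benefit remains visible. Evidence for such switching comes from one epithelial line, so we will measure f here.

Because switching requires staying alive, we will also classify survivors once most switches have occurred and compare only later deaths. To offset the advantage of dividing, another analysis will halve cell weights at mitosis.

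Finally, protection predicts that p21-null cells, lacking spontaneous quiescence, will fare worse under UVB beyond any sham difference. That would support causation without proving it.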